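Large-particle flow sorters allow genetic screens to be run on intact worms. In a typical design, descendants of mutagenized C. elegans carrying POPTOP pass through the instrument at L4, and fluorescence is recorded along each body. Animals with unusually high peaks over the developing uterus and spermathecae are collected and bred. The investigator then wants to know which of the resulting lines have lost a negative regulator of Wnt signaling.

In the L4 somatic gonad, multicopy POPTOP can increase along with nuclear POP-1. Losing LIT-1, a pathway activator, raises it roughly two- to threefold, so a bright sorting gate can also collect signaling-defective mutants. Before classifying any line, image gonadal GFP::POP-1 and score cell fate independently. Excess nuclear POP-1 with fewer than the normal 16 seam cells per side points, indirectly, toward a lost activator. Without such support, withhold judgment. Experience varies between laboratories, so run a lit-1 mutant through your own sorter to establish the direction of response.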